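Ten donor bacteria per recipient sounds like a sure way to deliver a gene-editing plasmid. However, standard vectors lack the gene that prevents repeat mating, so recipients are engaged again and again and can die, leaving fewer edited cells.

Frozen shrimp digestive gland releases nuclei as it thaws in buffer. Routine detergent treatment can then wreck them, probably by acting on the bare nuclei. In each case, a treatment carries on after succeeding, and the loss resembles too little treatment.

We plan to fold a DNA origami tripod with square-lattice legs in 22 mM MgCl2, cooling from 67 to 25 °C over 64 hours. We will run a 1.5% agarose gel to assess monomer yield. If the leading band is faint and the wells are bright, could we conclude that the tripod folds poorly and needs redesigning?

Only the end of a long treatment is inspected, where product never made and product later spoiled can look alike. Finished tripods stand where the edited recipients and freed nuclei stood. Complex origami can fold in one to four hours, and further warmth appears mainly to add aggregates, probably through association. We might discard a sound design. The remedy here is to limit exposure:

1. Cool from 67 °C in 1 °C steps, recording light scattering for 30 minutes each.
2. Note the large rises, which may occur above 60 °C, and their plateau times.
3. Denature fresh mixture for 15 minutes at 67 °C, dwell only at those steps, and cool quickly to 4 °C.
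4. Repeat the gel and image the monomers before judging the design.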